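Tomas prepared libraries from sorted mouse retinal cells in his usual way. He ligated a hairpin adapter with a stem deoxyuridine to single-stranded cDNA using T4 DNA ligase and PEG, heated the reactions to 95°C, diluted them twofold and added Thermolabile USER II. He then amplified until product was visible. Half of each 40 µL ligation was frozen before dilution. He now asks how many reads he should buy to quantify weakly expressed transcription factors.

Tomas should remake the libraries before choosing a depth. USER II works poorly on ligated product in that heated mixture, so probably only about a tenth of his hairpins opened. Because the rest amplify poorly, deeper sequencing would increasingly reread the same molecules. A visible PCR product does not rule this out.

He should bring each saved 20 µL to 50 µL with water, purify it on a silica column that retains short single strands, and elute in 16 µL water. Digestion then takes 2 µL of 10× CutSmart, 2 µL of USER II (1 U/µL) and 15 minutes at 37°C. After a second column, he should retitrate PCR, expecting fewer cycles.

His budget should reflect this estimate:

Usable template = cDNA × ligation efficiency × first recovery × cleaved fraction × second recovery.

Roughly 70% of ligated molecules should remain usable, although that expectation rests on model oligonucleotides and trace samples may recover less. He can check recovery with a product-sized oligo, then use duplication in a shallow run of the new libraries to choose the final depth.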